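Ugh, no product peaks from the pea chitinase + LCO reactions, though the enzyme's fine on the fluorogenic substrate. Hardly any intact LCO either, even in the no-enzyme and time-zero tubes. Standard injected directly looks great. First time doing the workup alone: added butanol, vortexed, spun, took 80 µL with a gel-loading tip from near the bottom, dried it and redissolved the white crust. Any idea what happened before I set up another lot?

You almost certainly collected the wrong layer. Butanol floats on water and takes the LCO and its acylated products with it, so a tip near the bottom draws the aqueous phase. The white crust was probably buffer salt. That explains why even the controls were nearly empty while the directly injected standard looked fine, and it means you don't yet know whether the enzyme cut.

If you still have the extraction tubes, your samples are probably sitting in them, so try rescuing those first:

1. Add water to restore the original aqueous volume, and top up to an equal volume of water-saturated n-butanol. This is worth doing even if the tubes have dried out.
2. Vortex for 30 seconds and spin for 2 to 5 minutes at full speed.
3. Transfer the upper layer to a fresh tube, leaving a little above the interface to avoid carrying over salt.
4. Extract once more and pool the upper layers.
5. Dry in a SpeedVac or under nitrogen. Expect a faint film or nothing visible.
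6. Redissolve in the solvent you use for the standard, typically 50% acetonitrile, rinsing the walls well. Spin before injecting.

Run a rescued no-enzyme sample first. If the LCO peak is back, you have your explanation. Treat the rescued digests as qualitative, since the enzyme may have kept working unless you inactivated it.

Before setting up another lot, put a known amount of LCO in reaction buffer, extract it, and analyse both layers against the same amount injected directly. Most should be in the upper one. If both are low, it's probably stuck to the tube or not redissolving, so try glass vials and brief sonication, or switch to a C18 cartridge.

In future, keep both layers until you've seen the trace. If you're ever unsure which one you've taken, add a drop of water: it mixes straight into the aqueous phase but sinks through wet butanol.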